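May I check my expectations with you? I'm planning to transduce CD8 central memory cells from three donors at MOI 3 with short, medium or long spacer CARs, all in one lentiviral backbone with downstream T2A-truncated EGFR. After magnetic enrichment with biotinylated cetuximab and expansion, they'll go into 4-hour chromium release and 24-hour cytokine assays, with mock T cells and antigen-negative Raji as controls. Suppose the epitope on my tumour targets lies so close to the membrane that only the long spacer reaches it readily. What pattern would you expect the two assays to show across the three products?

Your two assays measure somewhat different things. Chromium release reports target membrane damage, which takes relatively little CAR engagement, while cytokine accumulation needs stronger, more sustained signalling. A spacer that reaches the epitope only occasionally can therefore give some killing with very little cytokine. If none reached it, all three products would resemble mock cells.

Could the long spacer win for another reason? If it contains an IgG Fc region, it might engage Fc receptors or signal without antigen. To explain the ranking, that activity would have to approach the response to your tumour targets. This is unlikely in short assays with purified CD8 cells, and antigen-negative Raji, which carries CD32, gives you a reasonable check on it.

I also considered unequal CAR expression, since truncated EGFR reports translation of the construct without guaranteeing equal surface display. However, a shared backbone, T2A linkage and identical enrichment should give broadly comparable products. Both shorter constructs would need a substantial expression defect to mimic poor reach, and nothing here suggests one. Cetuximab binds a tag with no signalling domain, so the enrichment should not favour any spacer.

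I would expect the long spacer to give the strongest lysis across your effector-to-target ratios and the most IFN-γ, TNF and IL-2. The medium spacer should be weaker, and the short one weakest or near mock, although both could sit near background if neither reaches. The separation will probably be sharper for cytokines, especially IL-2, with any residual killing by the shorter spacers appearing at high effector ratios. Donors should differ in magnitude while preserving that order, and mock cells and Raji co-cultures should stay near baseline.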